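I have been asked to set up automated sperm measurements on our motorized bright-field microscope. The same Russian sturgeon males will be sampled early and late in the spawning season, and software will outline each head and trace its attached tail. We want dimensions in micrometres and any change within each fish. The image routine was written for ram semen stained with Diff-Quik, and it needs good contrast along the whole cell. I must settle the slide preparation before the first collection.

My first thought was to stain longer until the software finds the tails. But Diff-Quik makes these heads swell, even when fixed, and the tails stay faint. The program would faithfully outline an enlarged head. Quick dips avoid that at the cost of the tail, and eosin alone also forces a choice between swelling and poor outlines. Pairing the samples will not restore true dimensions, and I cannot assume the error is equal on both dates.

So I need Spermac. I will fix for 5 minutes in its fixative, air-dry at 37 °C for 15 minutes, and give 1 minute each in A, B and C, following each with tap water. After drying, I will image about 30 cells per male per date at 1000×, assigning acrosome to head and midpiece to tail.

Support for this stain is still slim, so I will review the first outlines by eye. Heads much wider than about 1.5 µm would make me suspect swelling. Traces well short of 50 µm would send me looking for missed or unstained tips.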